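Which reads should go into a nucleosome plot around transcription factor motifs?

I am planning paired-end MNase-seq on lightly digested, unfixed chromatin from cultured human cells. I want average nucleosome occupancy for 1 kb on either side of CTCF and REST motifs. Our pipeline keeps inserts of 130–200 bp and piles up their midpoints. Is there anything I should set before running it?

Plot insert length against distance from the motif before accepting that filter. REST and CTCF sites can yield central fragments of roughly 122–137 bp, and your pipeline would count the longer ones as nucleosomes without asking what protected them.

If a central cluster reaches into your window, profile the flanking arrays with about 162–188 bp fragments, leaving out the 147 bp class. You should see the arrays separate clearly from the central peak. Let your plot set the exact limits, because these sizes come from averages in just one human iPSC line and its neural progenitors.

Give the central fragments their own track. The higher cutoff could hide fragile nucleosomes, so a gap in the long-fragment profile doesn't demonstrate bare DNA.

Labs get different results on whether the center holds the factor or a fragile nucleosome. To check yours, run H3 ChIP after light and heavier digestion, with factor ChIP under matching conditions.

Keep 130–200 bp if nothing central intrudes. Otherwise, split the reads and leave the particle unnamed until the ChIP is done.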